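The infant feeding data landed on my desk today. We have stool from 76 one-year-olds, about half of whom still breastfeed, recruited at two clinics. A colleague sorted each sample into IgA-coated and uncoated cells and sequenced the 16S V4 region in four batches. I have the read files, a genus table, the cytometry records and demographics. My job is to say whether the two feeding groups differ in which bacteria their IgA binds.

Each child's score will compare two libraries. Rarefying makes their totals match, but their original depth gap can still influence the score, faking or hiding a feeding effect. Little is established about its size or direction, so I will check both in our data.

1. While I still have raw totals, I will record rel_depth = log2(IgA+ reads / IgA− reads) and plot it by feeding group and batch. Everything hangs on this plot. With little overlap between groups, regression cannot separate feeding from depth, and I must resequence or report confounding.

2. I will rarefy and remove genera absent from at least 75% of samples in any batch. The IgA Index is −(log pos − log neg) / (log pos + log neg), where pos and neg are the two relative abundances plus a pseudocount.

3. Using Euclidean distances between index profiles, I will test rel_depth and batch by PERMANOVA, then test feeding after both, permuting within batches.

4. Each genus gets index ~ feeding + rel_depth + batch + age + sex + clinic, with false discovery rate control. I cannot count on batch correction software to replace that depth term.

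5. Since the index is far from normal, I will bootstrap the hits and see whether their signs agree across batches.

6. I will plot each hit against rel_depth within groups. It loses my trust if it disappears on adjustment, among similarly imbalanced children, or without zeros. I will also recalculate it as log2(pos/neg) with a half-read pseudocount, since the index depends on abundance. Environmental genera that look uncoated and vary by batch get flagged as possible contaminants.

Real coating differences might themselves produce uneven depths. I will therefore compare rel_depth with sorted cell counts and the IgA+ percentage, and write up both adjusted and unadjusted estimates.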